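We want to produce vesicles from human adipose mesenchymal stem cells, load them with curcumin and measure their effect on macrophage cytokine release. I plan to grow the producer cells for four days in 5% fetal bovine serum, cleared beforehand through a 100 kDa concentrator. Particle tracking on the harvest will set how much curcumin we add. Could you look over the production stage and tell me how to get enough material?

Your particle count will be the sum of what the cells release and what the serum brings in. The concentrator cuts the serum's contribution, but also takes most of its protein. In that medium adipose stem cells grow poorly and deliver fewer particles, leaving you less to load.

Treat the serum with polyethylene glycol (PEG), which gives a similar background, retains about fourfold more protein and sustains growth. Combine 100 mL of serum with 25 mL of 50% w/v PEG 6000. After a night at 4°C, centrifuge at 1,500 × g for 30 minutes. Sterile-filter the supernatant and supplement at 5%, remembering in comparisons that this supplies 4% original serum.

For each lot, compare day-four cell numbers in untreated, filtered and PEG-treated serum, and subtract matching cell-free blanks from the particle counts. The medium carries up to 0.5% PEG, which may affect vesicle cargo or uptake, so give some macrophages PEG alone.

Should cytokines shift or growth fall, switch to serum diluted to 25% and spun at 120,000 × g for 18 hours. Otherwise, make your curcumin batch with PEG-treated serum.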